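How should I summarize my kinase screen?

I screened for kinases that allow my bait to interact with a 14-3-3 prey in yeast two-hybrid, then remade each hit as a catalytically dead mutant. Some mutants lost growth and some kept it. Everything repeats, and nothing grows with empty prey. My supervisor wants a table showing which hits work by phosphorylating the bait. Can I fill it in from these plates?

Best answer: Not yet. Above all, enter "undetermined" for the mutants that kept growing. A single kinase can both tether your two proteins and phosphorylate the bait. When tethering already turns the reporter on, disabling the enzyme makes no visible difference.

Co-immunoprecipitation with the prey will tell you whether tethering is plausible, but your table needs a comparison in mammalian cells. For every hit, transfect bait alongside active kinase, dead kinase or empty vector, and check that expression is similar. Measure phosphoprotein stain per total protein on the immunoprecipitated bait. From matching lysates, measure how much bait sticks to immobilized recombinant prey, relative to input.

Write "candidate" wherever the active kinase beats both controls on both measures by more than the scatter between replicates, regardless of its plates. Otherwise write "not detected", as a general stain may overlook a single site.

Keep the yeast results in their own column for ranking. Evidence on how often they mislead is sparse, and the two columns will show how well the assays agree for your pair.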